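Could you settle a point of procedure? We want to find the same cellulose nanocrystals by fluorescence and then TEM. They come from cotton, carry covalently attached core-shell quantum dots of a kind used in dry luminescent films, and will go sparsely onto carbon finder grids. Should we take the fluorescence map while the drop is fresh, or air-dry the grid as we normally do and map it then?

Whenever two pictures must agree object by object, I ask what happens to the specimen between them. Evaporation in that interval can drag loose particles away from their recorded positions. This is the trouble with GFP-labelled nanocrystals: they dim sharply if dried first, yet shift and clump if mapped wet and dried afterward, so they need to be held in gelatin.

For movement to spoil a map, though, it must come after the map is made. Your dots emit in dry films, so all the drying can be finished before the first exposure. Wherever the crystals land, both microscopes will see that arrangement.

Air-dry as usual. Take the fluorescence images first, since electrons damage the sample, and note the landmarks around well-separated spots. Then carry the grid straight to the TEM and see what each spot contains.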